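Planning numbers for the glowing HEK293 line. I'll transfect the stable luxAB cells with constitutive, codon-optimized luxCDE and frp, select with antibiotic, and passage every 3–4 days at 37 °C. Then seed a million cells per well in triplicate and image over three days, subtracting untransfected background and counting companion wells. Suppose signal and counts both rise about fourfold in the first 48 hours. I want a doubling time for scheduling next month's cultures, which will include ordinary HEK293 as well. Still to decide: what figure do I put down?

Fourfold in 48 hours is two doublings, so my starting figure is 24 hours. If next month's schedule turned out wrong despite tidy measurements, where would I look?

I'd first suspect that the reporter slows its host. The pathway makes a reactive aldehyde and draws on NADPH, ATP and reduced flavin, and neither background subtraction nor counting reporter wells would reveal that cost. Ordinary HEK293 would then outgrow my schedule. But how much room is there for that? Ordinary HEK293 typically doubles in roughly 20 to 30 hours, and these cells are already within that range. A large burden, say 50%, would require the parent to double every 16 hours, which is unlikely. Luciferase also consumes the aldehyde, and selection and passaging will have favoured cells that tolerate it. A 10% difference is possible, but over three days it means only about a quarter more cells, which I can absorb by adjusting a split.

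I'd next wonder about crowding, since imaged and companion wells would hit the same ceiling and still agree with each other. A million cells becoming four million is around confluence in a six-well plate, so I'd expect the third day to flatten and would leave it out of the calculation. Serious restriction during the first 48 hours is hard to square with two full doublings. The matching counts also tell me that the rising light reflects more cells rather than brighter cells.

I'll put down 24 hours, about one doubling a day, for both the glowing line and ordinary HEK293 under the same culture conditions. That means roughly a 1:8 split for a three-day gap and 1:16 for four days, slightly denser if they are slow to reattach, with the usual glance at confluence before passaging.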